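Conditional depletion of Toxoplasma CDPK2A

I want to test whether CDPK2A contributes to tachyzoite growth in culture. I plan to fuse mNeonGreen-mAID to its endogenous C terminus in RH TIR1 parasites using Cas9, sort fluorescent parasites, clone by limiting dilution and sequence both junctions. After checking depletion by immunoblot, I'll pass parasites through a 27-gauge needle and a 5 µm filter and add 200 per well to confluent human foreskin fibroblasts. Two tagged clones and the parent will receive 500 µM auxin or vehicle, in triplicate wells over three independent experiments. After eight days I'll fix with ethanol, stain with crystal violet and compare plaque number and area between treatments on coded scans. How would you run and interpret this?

An auxin comparison is informative only if the tagged kinase works before auxin is added. In a CDPK, the calcium-binding regulatory domain lies toward the C terminus, so a bulky fusion there could impair activation or reduce protein levels. If the tag had already removed much of the function, both clones could show little further response to auxin, and you might wrongly conclude that CDPK2A does not contribute. Correct junctions, fluorescence and a disappearing band would not exclude this, and two clones would share the defect. Your vehicle-treated parent can reveal it, provided you compare across strains as well as between treatments.

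Incomplete depletion is another route to a false negative, since a little kinase may suffice even when the immunoblot looks blank. That limits what a negative result means, but it does not undermine a positive one. Toxicity from 500 µM auxin is a lesser concern because the treated parent measures it directly, and agreement between two clones makes an incidental editing mutation unlikely.

Syringe release and filtration may give different viable inputs between strains, but each suspension is compared with itself across treatments, and plaque area is fairly insensitive to input. Eight days covers enough lytic cycles to expose a modest defect, although plaques cannot distinguish replication from invasion, motility or egress.

I would run the experiment as planned, with one precaution in the analysis: compare plaque area in the vehicle-treated clones with the vehicle-treated parent before interpreting the auxin effect. Smaller or fewer plaques with auxin in both clones, but not the parent, would make me fairly confident that CDPK2A contributes to growth. Normal plaques throughout would suggest that substantial depletion is tolerated, without proving the gene dispensable. If the clones already form small plaques and auxin adds little, the tag may have compromised the kinase, and the result should not be read as negative.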